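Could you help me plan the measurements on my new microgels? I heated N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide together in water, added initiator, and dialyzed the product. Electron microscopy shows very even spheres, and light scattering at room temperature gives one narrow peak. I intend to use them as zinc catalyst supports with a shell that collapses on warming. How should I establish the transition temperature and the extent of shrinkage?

A quick write-up would report a ligand-rich core inside a shell collapsing near 32 °C, and that shell may not exist. Your comonomer reacts faster than VCL, but VCL does not necessarily follow it into the particles. Your recipe can give almost pure comonomer spheres that look excellent and ignore temperature. Pyrazoles near the backbone may make the growing chains too hydrophobic for VCL, although this is unproven.

1. Establish composition first. Dry some dialyzed product, weigh it, and record proton NMR in deuterated chloroform with a known amount of benzyl benzoate. Look for poly(VCL) signals, and integrate a pyrazole peak above 6 ppm that avoids the standard.

2. Calculate comonomer moles as n = n_standard × (I/H)/(I_standard/H_standard), where I is an integral and H its proton count. Neglecting crosslinker, VCL moles are v = (m − nM)/139.2, with sample mass m in grams and comonomer molar mass M. Compare n/(n + v) with 0.15.

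3. Measure hydrodynamic size at 20 and 50 °C before booking a full ramp. I expect little or no change. Constant size together with missing poly(VCL) signals indicates that VCL was excluded.

4. If VCL is present, run the ramp. Watch for size and polydispersity rising together, because aggregation can hide shrinkage. Confirm collapse by turbidity and by fading poly(VCL) signals in heavy water, then check that cooling reverses it.

5. If VCL is missing, remake the particles, preferably with a long-spacer pyrazole methacrylate, which should follow the feed at 5–15 mol%. To keep your present monomer, lower its loading or add it about three minutes after initiating VCL and crosslinker. Some enrichment will remain, so tune the delay by NMR.

6. Image the product again, since delayed addition can change particle shape.

This advice rests on only a few pyrazole monomers, so let your own composition measurement decide.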